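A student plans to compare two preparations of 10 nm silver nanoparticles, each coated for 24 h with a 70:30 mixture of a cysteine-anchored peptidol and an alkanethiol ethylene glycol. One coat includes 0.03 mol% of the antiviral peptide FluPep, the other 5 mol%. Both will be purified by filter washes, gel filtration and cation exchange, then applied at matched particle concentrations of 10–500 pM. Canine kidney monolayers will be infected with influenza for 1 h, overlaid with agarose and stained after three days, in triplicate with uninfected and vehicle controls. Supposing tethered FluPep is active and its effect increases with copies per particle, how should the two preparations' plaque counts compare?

I'll follow the peptide first. A 10 nm sphere has about 300 square nanometres of surface, enough for roughly a thousand ligands. If incorporation tracks the mixture, 0.03 mol% gives about 0.3 peptides per particle and 5 mol% gives about fifty. Washing and gel filtration remove free ligand, and cation exchange then leaves behind particles without peptide. The retained low-ratio particles should therefore mostly carry one copy.

Could that selection erase the difference? It narrows it from about 170-fold to perhaps 40-fold. The most heavily loaded particles might also stick to the filter or resin, but matching concentrations afterwards corrects for lost yield, and I would need an extreme bias to bring fifty copies down to one. Across the dose range, I estimate roughly 0.01–0.6 nM tethered peptide for one preparation and 0.5–25 nM for the other.

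Next I follow the silver, since released ions could affect virus or cells. At about 30,000 atoms per particle, 500 pM holds roughly 15 μM silver, so extensive dissolution could matter. However, purification removes existing ions, a dense thiolate coat slows further release, and chloride and protein in the medium bind much of what escapes. A 1% release would give only about 0.15 μM at the top dose. Both preparations also have the same silver content and at least 95% of the same coat, so the richer one would have to leak far faster to explain the difference. I think that unlikely, although peptide-free coated particles would help in attributing the absolute inhibition.

I expect the 5 mol% preparation to give fewer plaques at matched particle concentrations, with its inhibition curve shifted to lower doses. The counts may converge where both barely act or both act maximally, and the gain in potency need not be proportional to copy number.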